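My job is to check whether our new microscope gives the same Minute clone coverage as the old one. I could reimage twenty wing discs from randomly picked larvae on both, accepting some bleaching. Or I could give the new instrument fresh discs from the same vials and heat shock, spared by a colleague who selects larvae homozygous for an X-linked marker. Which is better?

The second option changes the specimens along with the instrument. Whenever the observed portion shifts, its peculiarities get blamed on something else. In young minipigs, skull growth changes which cortex an opening exposes, and a covered label is mistaken for failed expression.

Homozygotes for an X-linked marker are female, whereas the random set will include males. Minute cells occupy considerably more of the pouch in females, for reasons unknown. The new microscope would seem to overestimate clone area, and I might alter a perfectly good threshold.

I'll reimage the same discs, alternating which instrument goes first. I'll also sex the larvae before dissection and keep separate baselines, because later coverage comparisons must stay within one sex and one heat-shock batch. If we want to benchmark competitive death too, I'll measure apoptosis at clone borders directly. It shows no detectable sex difference, so coverage can't stand in for it.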